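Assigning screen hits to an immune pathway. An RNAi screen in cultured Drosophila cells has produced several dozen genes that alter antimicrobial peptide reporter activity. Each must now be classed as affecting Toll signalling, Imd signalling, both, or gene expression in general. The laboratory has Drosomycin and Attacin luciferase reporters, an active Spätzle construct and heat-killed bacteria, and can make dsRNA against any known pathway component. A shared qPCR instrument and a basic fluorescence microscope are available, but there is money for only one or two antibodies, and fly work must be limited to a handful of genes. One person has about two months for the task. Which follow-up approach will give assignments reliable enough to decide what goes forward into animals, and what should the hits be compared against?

Retest every hit against both pathways in parallel, comparing with known pathway knockdowns.

1. Run Spätzle with Drosomycin and heat-killed E. coli with Attacin, including unstimulated wells and constitutive Renilla, using two non-overlapping dsRNAs in three experiments.
2. Put GFP (neutral), MyD88 (Toll) and imd or PGRP-LC (Imd) dsRNAs on every plate. Avoid Relish as an Imd-only benchmark, since Spätzle-induced Drosomycin in S2 cells can need it without upstream Imd signalling. This may vary between stocks, so check Relish dsRNA on your first plate.
3. Assign Toll, Imd or both according to which responses change. If a knockdown raises a reporter, co-silence MyD88 or imd to see which the rise needs. Shifts in raw Renilla suggest general expression or viability effects, which cell counts help separate.
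4. Confirm the best ten by qPCR for endogenous Drosomycin and Diptericin, which is more useful here than antibodies.

Take forward the few for which both dsRNAs and qPCR agree.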